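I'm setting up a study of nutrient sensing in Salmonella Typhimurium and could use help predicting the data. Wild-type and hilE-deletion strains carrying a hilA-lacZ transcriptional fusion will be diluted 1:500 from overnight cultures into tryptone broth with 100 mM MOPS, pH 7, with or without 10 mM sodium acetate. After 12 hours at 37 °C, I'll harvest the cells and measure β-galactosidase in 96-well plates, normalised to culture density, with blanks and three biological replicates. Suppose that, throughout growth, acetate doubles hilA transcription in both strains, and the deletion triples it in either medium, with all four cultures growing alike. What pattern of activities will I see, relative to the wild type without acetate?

β-Galactosidase is stable, so its activity per unit of culture density reflects synthesis accumulated over the culture's history. This could mislead if regulation were brief or growth differed between conditions. Here, the transcriptional effects persist throughout growth and all four cultures grow alike, so accumulation and dilution preserve the ratios. Enzyme carried over from the overnight cultures is diluted several hundredfold and should contribute little.

Acetate might also affect the reporter independently of hilA, for example by acidifying the cytoplasm or altering translation. To cancel or mimic the stated response, that effect would need to approach twofold. At pH 7, less than 1% of 10 mM acetate is in the membrane-permeant acid form, and 100 mM MOPS limits pH drift. Unchanged growth argues against a large disturbance of protein synthesis, and the enzyme is assayed in buffer after permeabilisation or lysis. Salmonella Typhimurium also has no native lacZ to add background. A substantial reporter artefact is therefore unlikely.

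The remaining practical risk is compression of the highest readings if the colour reaction runs beyond the plate reader's linear range. A sixfold span fits comfortably within an ordinary assay, provided that activities come from initial rates or suitably diluted samples.

Relative to the wild type without acetate, the expected activities are about 1 for that reference, 2 for the wild type with acetate, 3 for the hilE deletion without acetate and 6 for the deletion with acetate. The effects multiply, so acetate gives the same twofold induction in each strain even though the absolute increase is larger in the mutant. This pattern would indicate that HilE represses hilA expression and is not required for the acetate response.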